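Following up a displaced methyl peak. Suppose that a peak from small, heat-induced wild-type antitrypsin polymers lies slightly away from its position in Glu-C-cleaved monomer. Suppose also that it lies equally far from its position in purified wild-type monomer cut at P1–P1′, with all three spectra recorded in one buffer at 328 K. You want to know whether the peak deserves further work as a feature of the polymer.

1. **Note which monomers the peak differs from.** False polymer features arise when the sole reference is a Glu-C digest, whose P5–P4 cut shifts methyls around the base of sheet A. Here the offset also holds against a pure, matched P1–P1′ monomer, the form that chymotrypsin produces. The Glu-C cut therefore cannot explain it, and no new digest is needed.
2. **Quote the offset from the P1–P1′ sample.** Subtract its shift from the polymer's. This monomer otherwise follows heat-induced polymer very closely, which makes an exception worth attention.
3. **Identify the methyl group.** Carry assignments across spectra taken under the same conditions, working outward from peaks that agree within 0.05 ppm in ¹H, because close pairs are the least ambiguous.
4. **Locate it on the structure.** A shift reports a changed environment, and the residue's surroundings will suggest whether to test a subunit contact or an effect of the linkage.
5. **Proceed with the usual follow-up.** The appropriate comparison is already in hand, so pursue the peak as a polymer feature.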